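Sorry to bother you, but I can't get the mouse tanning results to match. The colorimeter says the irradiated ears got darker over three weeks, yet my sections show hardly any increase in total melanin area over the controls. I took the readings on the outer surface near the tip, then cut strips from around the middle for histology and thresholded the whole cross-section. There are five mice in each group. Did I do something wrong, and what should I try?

Probably nothing went wrong technically, but the two methods measured different things. The likeliest problem is thresholding the whole section. Mouse ears already hold plenty of dermal and follicular pigment, which can swamp a gain in the thin exposed epidermis, and UV thickening dilutes any percentage area further. In C57BL/6J ears, repeated UVB can also raise dermal melanin on the exposed side while lowering it on the shaded side, so the surface darkens with little change in the total. That may not hold for your strain and dose, so check each side against the same side in your controls.

Try your existing images first. Outline the epidermis and dermis separately on each side of the cartilage, exclude follicles, and report melanin per millimeter of ear length, using one threshold and one average per mouse. Add integrated optical density, since area misses pigment getting denser. If the sections are unstained or H&E, Fontana-Masson on spare ones will reveal finer granules.

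Next comes location, as the tip may receive more UV than the middle. Section any leftover tips, and next time take a strip straight through the spot you measured.

The colorimeter may also be picking up redness, which lowers L* too. If a* rose as L* fell, or the sections show dilated vessels, inflammation probably contributed. In future, read just before an exposure, with light pressure and the same backing behind the ear.

Five mice per group can show a strong tan but may miss a modest one, so plot the individual values. If matched sites still disagree, DOPA staining of fresh epidermal sheets is a sensitive check for activated melanocytes.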